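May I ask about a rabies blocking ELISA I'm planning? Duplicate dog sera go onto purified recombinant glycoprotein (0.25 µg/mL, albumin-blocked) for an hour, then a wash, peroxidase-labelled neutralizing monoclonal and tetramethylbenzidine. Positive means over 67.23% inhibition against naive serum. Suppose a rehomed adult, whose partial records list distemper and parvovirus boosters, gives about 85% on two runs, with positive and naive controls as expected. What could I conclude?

Let's see, 85% is comfortably above your cutoff, it repeated, and the controls behaved, so something in that serum is reproducibly keeping the monoclonal off its site. Could the distemper or parvovirus boosters do that? Their antibodies would have to bind rabies glycoprotein at or near that particular epitope, and tightly enough to survive the wash. Distemper is a morbillivirus with antigenically unrelated surface proteins, and parvovirus has no envelope glycoprotein at all. Your coating is also purified recombinant protein, which leaves little room for antibodies against vaccine culture components to interfere. So those boosters aren't a credible explanation.

The records are only partial, and rabies vaccination is routine in many places, so a missing entry would be unsurprising. Percent inhibition won't give you a vaccination date or a titre in IU/mL, but it does answer the question the assay asks. I'd conclude that this dog has antibodies to rabies glycoprotein, probably including neutralizing ones, most likely from an unrecorded rabies vaccination.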